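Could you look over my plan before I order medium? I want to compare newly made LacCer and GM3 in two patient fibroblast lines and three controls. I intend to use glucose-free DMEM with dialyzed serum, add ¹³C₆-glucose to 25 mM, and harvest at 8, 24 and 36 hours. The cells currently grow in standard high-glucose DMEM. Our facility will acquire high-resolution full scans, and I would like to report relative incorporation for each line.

Go ahead and order the glucose-free base. It becomes a concern when the tracer is galactose, because the fibroblasts are then left with a sugar they burn poorly, and glycosphingolipid labeling reportedly drops. Your tracer is glucose itself at 25 mM. The cells keep their accustomed supply, and adding unlabeled glucose would only dilute the label.

1. Plate all five lines at the same density, and keep serum and other supplements identical.
2. Rinse briefly and switch directly into the complete labeled medium.
3. Grow parallel wells in the same base with 25 mM unlabeled glucose to establish natural isotope patterns.
4. Harvest at your three times, measure protein and extract with internal standards.
5. Integrate each lipid's whole isotope envelope, since glucose carbon can enter the hexoses, ceramide and sialic acid. Correct for natural abundance.
6. Calculate labeled fraction and labeled amount per milligram of protein, and check that incorporation increases over time.

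Then compare each patient line with the spread of the controls at the same harvest. Relative incorporation is the right description for that result.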